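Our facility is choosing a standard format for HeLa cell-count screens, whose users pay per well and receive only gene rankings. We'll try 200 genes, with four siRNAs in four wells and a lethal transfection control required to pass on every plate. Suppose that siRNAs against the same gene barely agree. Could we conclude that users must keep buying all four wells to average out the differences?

Failed transfection is the obvious suspect, but your control would catch a failed plate.

Your inference moves from needing several reagents to needing several measurements. When each reagent has a private bias, using several helps, yet they may help just as much in one vessel, probably because every bias is diluted and the intended action is shared.

Disagreement would thus point to sequence-specific effects and warn against trusting any lone siRNA. It wouldn't show that separation helps, and users might pay fourfold for nothing.

For ranking, four siRNAs pooled can be as reproducible as their separate average. This hasn't held in every lab, so add equal pools at 20 nM total to your trial, with matching replication. Score both formats against averaged siRNAs from a second vendor. Unless singles plainly do better, make duplicate pools your standard, and direct users' extra spending towards different sequences for their top genes.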